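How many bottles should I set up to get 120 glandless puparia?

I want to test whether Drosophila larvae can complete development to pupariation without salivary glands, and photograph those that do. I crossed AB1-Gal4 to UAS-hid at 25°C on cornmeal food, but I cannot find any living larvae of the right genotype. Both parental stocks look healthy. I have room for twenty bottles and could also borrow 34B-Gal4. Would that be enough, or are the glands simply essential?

Change the driver before adding bottles. AB1 and 34B both give no surviving larvae with hid, and the same goes for C147 and T155. Despite their catalogue descriptions, they probably express in vital tissues too. That explanation is inferred from the deaths, but glandless larvae can pupariate on soft food, so your result doesn't show that the glands are essential.

Use **GawB-derived hsp70-Gal4, and skip the heat shock**. It is already on in the glands throughout larval life, possibly because the vector contains a cryptic gland enhancer.

1. Get the right construct, as other heat-shock Gal4 lines may not behave this way. There is a working insertion on the third chromosome.
2. Test it with UAS-nuclear-GFP in your own incubator. In first, second and third instars, fluorescence should be confined to the glands.
3. Mate the driver to flies carrying both UAS-hid and UAS-nuclear-GFP.
4. Hold the offspring at 25°C from egg to puparium. Keep them below 30°C even under the microscope lamp, or you risk inducing hid everywhere. This excludes Gal80ts shifts to 30°C or higher. The reporter stays gland-specific at 29°C, but you would have little room for error.
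5. Replace the cornmeal with newly made yeast paste, using about equal parts dry yeast and water. Don't let it dry out, since saliva is thought to lubricate food.
6. Look for living hid animals with undetectable glands, alongside reporter-only controls with conspicuous ones. Treat green nuclei in other organs as unwanted induction.
7. Count hatchlings and puparia in a pilot to estimate the pupariating fraction p. Using its lower confidence limit, set up at least 120/p hatchlings.

Do run that pilot, because the evidence is qualitative and doesn't fix the survival rate, any delay, or exactly when the glands vanish. Survivors may also have lost dispensable cells elsewhere. Put any other candidate driver through the same checks, and drop it if every larva dies.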